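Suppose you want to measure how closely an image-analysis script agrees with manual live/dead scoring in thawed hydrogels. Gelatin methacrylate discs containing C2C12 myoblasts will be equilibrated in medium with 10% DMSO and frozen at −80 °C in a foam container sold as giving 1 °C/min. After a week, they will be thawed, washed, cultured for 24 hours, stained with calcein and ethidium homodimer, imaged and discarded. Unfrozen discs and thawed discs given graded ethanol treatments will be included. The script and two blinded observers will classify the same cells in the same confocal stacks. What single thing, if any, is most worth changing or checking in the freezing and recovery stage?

We are comparing a script with two observers on the same cells, so freezing matters only if it leaves us too few cells to classify or images that cannot be scored.

Let's start with DMSO penetration. If we assume a disc about a millimetre thick and a diffusion coefficient near 5 × 10⁻⁶ cm²/s, the diffusion time to the midplane is roughly eight minutes. Ordinary equilibration covers that, and washing followed by 24 hours in medium leaves ample time for the DMSO to escape. A thicker disc might have a deader centre, but all three scorers would see that same centre.

The foam container might cool at 0.5 or 2 °C/min, and a week at −80 °C might cost some viability. Suppose survival fell from 70% to 30%. In a stack of a few hundred cells we would still have around a hundred live ones. Even after a much worse freeze, the unfrozen discs would supply the live end of the range, while the ethanol treatments secure the dead end.

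During recovery, some dead cells could break down and lose their stainable nuclei, while survivors could divide about once. That would distort an estimate of survival through freezing, but a vanished cell is absent for script and observers alike, and one division is unlikely to turn dispersed cells into inseparable clumps.

Finally, ice may leave pores that scatter light, and injured cells may stain dimly or with both dyes. These effects could lower agreement, but they belong to the thawed hydrogels in which we want to test the script, so removing them would make the test less representative.

None of these poses an appreciable risk to the agreement measurement, and we can freeze and recover the discs as planned.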